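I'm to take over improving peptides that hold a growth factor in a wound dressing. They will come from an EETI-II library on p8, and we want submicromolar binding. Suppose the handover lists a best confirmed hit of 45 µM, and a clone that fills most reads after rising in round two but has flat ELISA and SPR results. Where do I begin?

Normally I'd mature only confirmed hits, but that filter can discard a faint binder with excellent descendants. This has been shown for only one target, so I'll check ours.

I'll pan the abundant clone and unmodified scaffold once at equal input, with and without growth factor, and count unamplified output. If the clone shows factor-dependent recovery above the scaffold's, it joins the 45 µM hit as a second parent. For both, I'll diversify the untouched loops on p8 before further selection on p3, then pick the dressing peptide by SPR.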